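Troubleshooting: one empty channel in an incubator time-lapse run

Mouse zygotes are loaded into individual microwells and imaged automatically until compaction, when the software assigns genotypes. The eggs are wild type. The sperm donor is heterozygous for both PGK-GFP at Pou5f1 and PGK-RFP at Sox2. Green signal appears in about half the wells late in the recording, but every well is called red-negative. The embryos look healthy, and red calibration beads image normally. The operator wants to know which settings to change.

The likely cause is that the recording ends too soon. A single calling time assumes that two PGK cassettes switch on together, but each can follow the gene it sits in. Pou5f1 becomes strongly transcribed around the 8-cell stage and Sox2 in the blastocyst, a day or more later. Raising the excitation power before then adds light damage and may reveal nothing.

1. Set a separate calling window for each channel, starting from the host gene's strong zygotic expression. Maternal transcripts and trace expression do not count. Try the morula stage for green, and extend the run to about embryonic day 4.5 for red.

2. Work out the expected share of positive wells as p = t × d, with transmission t = 0.5. Let d, the fraction of carriers detected, rise from about zero before onset to about one afterwards. Have the software label early dark wells as undetermined.

3. Combine these unlinked reporters. Green alone is pG(1 − pR), red alone is pR(1 − pG), both is pG × pR, and neither is (1 − pG)(1 − pR). At compaction you expect up to half green and the rest dark, which matches the symptom. Four equal classes require both onsets.

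4. Calibrate with a run that includes known noncarriers, then genotype each well's embryo. Calculate d at each time point, and make calls from the first frame in which carriers separate cleanly. The first faint signal may be too early.

5. Verify that each channel ends with about half the wells positive. Fewer suggests that carriers remain among the negatives. For knockout alleles, immunostain both groups for the target protein as well.

Recalibrate for every new line. Host timing is supported only qualitatively at these two loci, and fluorophore brightness and maturation may add to the delay. It is not established for CAG cassettes, safe-harbour insertions or random transgenes.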